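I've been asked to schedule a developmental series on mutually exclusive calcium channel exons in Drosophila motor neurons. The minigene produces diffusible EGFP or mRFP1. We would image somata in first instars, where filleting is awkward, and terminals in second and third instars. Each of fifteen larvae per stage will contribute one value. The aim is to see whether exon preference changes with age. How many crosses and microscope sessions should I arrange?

Pseudoreplication is the obvious objection, but one value per larva avoids it.

Laying out the calendar, though, I see that the sampling site switches partway through the series. If a measurement depends on where it's taken, that switch puts a step in the curve, and the step looks like an event in time. I can't dismiss this just because all the signal traces back to one source.

Our switch is from soma to terminal, between the first and second instars. Larval motor terminals give a stronger bias toward the dominant exon than somata do. That's known from a single gene, without an explanation, and I can't assume its size at each age. We could announce that exon preference tightens at the first molt when we had only moved the objective. Nor is there a conversion factor to rescue the series afterward.

So I need to schedule around the fact that freely moving fluorophores can give different ratios within one neuron. Somata are accessible at every stage, and they will supply the time course. Terminals will form a separate series for the older larvae.

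I also need a second cross, carrying the reporter with its colors traded. Three stages and two constructs make six groups, and I'll book a session's worth of time for each, interleaving constructs at unchanged settings. For every stage and compartment, I'll calibrate B:A as the square root of red/green with B red times green/red with B green. In the older larvae, I'll check whether the terminal excess stays with the exon or the color when the assignments are traded.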